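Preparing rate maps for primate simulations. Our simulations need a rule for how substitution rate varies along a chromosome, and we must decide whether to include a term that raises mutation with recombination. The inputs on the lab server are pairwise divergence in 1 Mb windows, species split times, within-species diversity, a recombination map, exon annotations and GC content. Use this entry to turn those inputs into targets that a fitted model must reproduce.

Set separate targets for the interior and the whole chromosome. Their signs can be opposite, so a single fitted term could push interior rates in the wrong direction.

1. Confirm that recombination and gene positions are broadly conserved, because one map must serve all species.

2. Plot divergence along each chromosome for successively deeper splits. Look for ends that bend increasingly upward, since an excess of about 5% can mask the interior relationship. If the fast regions lie elsewhere, do not trim the ends.

3. Calculate each pair's covariance of divergence d with recombination r, using all windows and then the middle half. This step matters most, because trimming can turn a positive covariance negative. Shift the cutoff around the upturn to confirm the sign.

4. Plot both sets against split time T. For substitution rate k, Cov(d, r) ≈ Cov(ancestral diversity, r) + 2T·Cov(k, r), so half of each slope is your target. Avoid correlations, whose denominators also grow with time.

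5. Compare the change with diversity–recombination covariances in living species. If it is far greater, larger ancestral populations are an unlikely explanation.

6. Repeat with exon density, for which constraint predicts an increasingly negative covariance. Check whether exon density or GC content accounts for the recombination trend, so that you model the right feature.

7. Obtain intervals by resampling the same genomic blocks for all pairs, because pairs spanning one ancestral node are nearly duplicates.

8. Record both targets. If the interior covariance is negative and declining, the model must produce slower substitution at higher recombination there. Try purifying selection with a separate process accelerating the ends. Treat this as a candidate, because trimming neither removes all gene conversion nor distinguishes selection from mutation rate variation.

9. Repeat for every chromosome before reusing a target. Evidence for the reversal is limited, and results differ between labs.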